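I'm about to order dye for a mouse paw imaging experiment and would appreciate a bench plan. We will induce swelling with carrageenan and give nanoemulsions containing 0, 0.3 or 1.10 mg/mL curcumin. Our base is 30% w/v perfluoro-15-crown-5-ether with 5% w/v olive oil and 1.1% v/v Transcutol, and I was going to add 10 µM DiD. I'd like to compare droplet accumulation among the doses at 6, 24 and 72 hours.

Order DiR. At your highest loading, DiD can shine less than it does in the blank, even though curcumin's peaks are far away. That would look like reduced accumulation. DiR's brightness is comparable with and without curcumin, but there is little data behind this, and it may not carry over to your lower dose or to animals.

1. Make all three formulations at least twice in one day from the same DiR stock, changing only the curcumin.

2. Keep them under identical conditions, then image them together at full strength and at 1:2, 1:4, 1:8 and 1:16 in water.

3. Divide each loaded reading by the corresponding blank. Look for 1, allowing for the spread among batches.

4. Hold other aliquots at 37 °C and 4 °C for 72 hours. Expect warm samples to fade with either dye.

5. If fading is troublesome, substitute Miglyol 812 for olive oil, which partly protects 25 µM DiR in curcumin emulsions. Then redo the checks.

Book the mice once all three doses match and stay readable.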